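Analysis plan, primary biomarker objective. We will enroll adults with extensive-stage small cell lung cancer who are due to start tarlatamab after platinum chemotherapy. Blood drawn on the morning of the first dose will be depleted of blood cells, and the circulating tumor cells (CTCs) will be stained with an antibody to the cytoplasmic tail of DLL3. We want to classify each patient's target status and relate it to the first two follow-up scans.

The natural first pass is to divide DLL3-positive CTCs by all CTCs and label anyone below 25% as lacking the target. We will keep that calculation, since high scores predict response or stable disease and about three quarters of low scorers progress. The label, however, claims too much. Tarlatamab binds the extracellular domain, which our antibody does not examine, and a tumor can respond despite abundant unstained CTCs and working controls.

We will therefore reserve cells from every draw. Where CTCs are plentiful and negative, we will stain split aliquots with the tail antibody and a validated extracellular antibody, alongside positive and negative cell lines. Extracellular staining alone will trigger sequencing of the transcript's tail-encoding region, as our main suspicion is that altered splicing spoils the stain's epitope and spares the drug's. Our first try at a fix would then be an antibody matched to the drug's binding site, with its cutoff revalidated.

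Low scores will be analyzed as unfavorable, negative cells will be recorded as "DLL3 cytoplasmic epitope not detected", and nobody will be denied treatment on this stain alone.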